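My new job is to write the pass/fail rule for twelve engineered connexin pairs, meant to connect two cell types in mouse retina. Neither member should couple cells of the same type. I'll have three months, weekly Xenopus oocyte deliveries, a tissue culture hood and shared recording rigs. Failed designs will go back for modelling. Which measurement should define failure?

Whatever I choose becomes a proxy for the retina, and one of my options is a very different cell from a different class of animal. A protein's choice of partners can vary with the cell that makes it, so a stricter-looking test may simply be answering another question.

If I write "any oocyte self-current fails", I risk spending my three months repairing designs that already work. At least one engineered connexin couples to itself in oocytes but not detectably in mammalian cells or animals. With the cause unknown, I can't pick out similar cases by inspecting the designs.

Failure will therefore mean unwanted coupling in mammalian cells, and an oocyte positive will only flag a variant for that test. I'll obtain Cx43/Cx45 knockout HEK cells, since native coupling could hide a leak, and verify that each variant reaches the membrane. Starting with ten cell pairs per condition, I'll hold at −45 mV and step one cell from −160 to +70 mV. I'll compare junctional current at the largest voltage difference with untransfected pairs. A design moves on if its partners conduct and both self pairings remain at background.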